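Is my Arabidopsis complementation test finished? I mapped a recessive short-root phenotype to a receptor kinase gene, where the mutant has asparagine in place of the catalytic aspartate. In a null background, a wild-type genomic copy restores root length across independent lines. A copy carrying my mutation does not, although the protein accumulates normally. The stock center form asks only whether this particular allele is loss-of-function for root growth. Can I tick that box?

Yes, tick it. Extra mutants become necessary when you use failed rescue to claim that catalysis is required. A stable, inactive kinase may also have lost ATP binding and conformation-dependent interactions, so that claim needs different substitutions compared and their ATP affinities measured. Evidence varies among laboratories, so check your own receptor if you pursue the mechanism.

Your form asks only whether this allele works. Whether it has lost catalysis, partner binding or both, it fails to support root growth, and your standard complementation test shows that.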